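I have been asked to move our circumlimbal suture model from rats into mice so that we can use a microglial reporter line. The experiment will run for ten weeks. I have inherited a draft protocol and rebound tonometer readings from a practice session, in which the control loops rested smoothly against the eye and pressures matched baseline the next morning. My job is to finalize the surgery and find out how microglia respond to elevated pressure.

Approving these controls on a next-day reading could leave me comparing two hypertensive groups and misjudging what pressure does to microglia. In rats, a loop that simply rests on the eye can leave pressure normal at first and then roughly double it over three to five weeks, apparently by tightening. Older animals are not protected. That evidence is limited and does not cover mice, so I need a pilot.

I will tie the control loops slack enough to see space under the exposed segments once the knot is finished, and replace any that lie flat. Sliding forceps underneath proves little, since snug loops allow that too. With no established gap size, I will photograph each eye, follow it for at least five weeks, and copy the fits that stay at baseline.

All mice will have awake readings weekly, at a fixed hour, through week ten. Before surgery, I will commit to requiring at least 80% of control readings below a cutoff, checking whether the rat value of 20 mmHg suits our mouse baselines. I will also inspect individual trends, order spares and report exclusions.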